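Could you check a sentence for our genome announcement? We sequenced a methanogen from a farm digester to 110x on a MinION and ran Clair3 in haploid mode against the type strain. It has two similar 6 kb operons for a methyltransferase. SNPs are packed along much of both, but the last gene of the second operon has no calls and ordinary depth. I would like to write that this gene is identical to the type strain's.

Reads from long, similar copies carrying many variants can align to each other's positions, hiding true SNPs in mixed pileups without altering depth. Your gene is therefore unresolved for now.

First compare allele fractions in both operons with those in single-copy genes. Then rerun calling with Medaka, matching your basecaller model. It may recover missing SNPs, though support for that is limited, and most other callers can share Clair3's blind spot. The deciding step is to assemble each operon from reads extending into its unique neighbouring DNA. Keep your sentence only if the mixtures vanish and the gene matches.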